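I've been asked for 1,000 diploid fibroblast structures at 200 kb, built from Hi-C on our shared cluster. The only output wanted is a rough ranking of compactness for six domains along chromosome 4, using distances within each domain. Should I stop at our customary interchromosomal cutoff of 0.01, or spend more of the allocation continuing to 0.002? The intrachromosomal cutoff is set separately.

Either way I'd be discarding data just for being weak, which misleads when the answer depends on the weak cases. For radial positions it does. Countless rare contacts between chromosomes jointly hold them in place, so even 0.008 gives wrong profiles, and such work needs about 0.002.

But my ranking uses only distances inside domains. The contacts that directly constrain those are intrachromosomal, and both options keep exactly the same set. Internal distances can be reasonable even in a misplaced chromosome, so the extra stages should matter much less for a rough local comparison.

I'll take the first option. I'll add contacts from high to low probability, let each stage converge, stop the interchromosomal ones at 0.01, and rank the six domains across the population.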